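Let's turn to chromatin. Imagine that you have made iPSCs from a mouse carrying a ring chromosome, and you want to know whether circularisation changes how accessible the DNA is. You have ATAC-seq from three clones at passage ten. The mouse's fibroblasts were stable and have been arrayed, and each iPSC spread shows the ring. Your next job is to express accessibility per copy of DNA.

Run a SNP copy-number array on each clone, from the harvest you used for ATAC-seq. Calibrate on known regions, convert each log2 ratio L with C = 2 × 2^L, and normalise to that. Why bother? Human iPSC rings can lose or rearrange big segments while the fibroblasts stay stable and every spread still shows a ring. Trust the fibroblast array and banding, and you could mistake missing DNA for closed chromatin. The evidence is limited and comes from human cells, so compare your clone and fibroblast arrays to see whether your mouse ring changed.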